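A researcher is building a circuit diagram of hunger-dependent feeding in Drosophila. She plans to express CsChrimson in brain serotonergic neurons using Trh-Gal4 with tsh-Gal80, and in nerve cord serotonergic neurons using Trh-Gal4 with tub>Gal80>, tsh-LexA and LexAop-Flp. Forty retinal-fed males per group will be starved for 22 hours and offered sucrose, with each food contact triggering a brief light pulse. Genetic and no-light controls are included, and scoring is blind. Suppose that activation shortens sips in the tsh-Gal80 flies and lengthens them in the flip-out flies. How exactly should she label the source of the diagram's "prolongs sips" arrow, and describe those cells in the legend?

Is the longer sipping likely to be real? I think so. Genetic controls address the light pulse and the insertions, and scoring is blind. Could the flies be setting their own dose? Yes, since each contact triggers light. But both groups face the same rule, so that alone is a poor explanation for opposite effects.

Which cells receive the stimulation, then? With tsh-Gal80, expression survives wherever Trh-Gal4 is active and Gal80 is scarce around the time of testing. The other genotype works differently. Flp removes the Gal80 cassette permanently, and it can do so at any age. A cell that expressed tsh-LexA briefly in the embryo passes that change to all its descendants. The marked population can therefore grow throughout development, and the two patterns need not be complementary.

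Does that population stay inside the nerve cord? I cannot assume so. Teashirt is a broad trunk patterning gene, also active outside the central nervous system. The intersection could include peripheral or gut-associated cells, or brain neurons with earlier tsh-LexA activity. Red light penetrates the body, so these could be activated too, and they could plausibly alter feeding. Trh-Gal4 expression also does not guarantee that a cell makes serotonin.

Do the opposite effects settle the location? No. They suggest that the two sets differ, but cells outside the cord could supply that difference. The cord remains a reasonable candidate. To name it, she would need to map expression in the brain, cord and gut, and test any outside cells separately.

I would label the source "Trh-Gal4 ∩ tsh-LexA flip-out cells" and draw it outside any nerve cord box. The legend should read: "Trh-Gal4 cells with current or past tsh-LexA activity in their lineage. Their optogenetic activation prolonged sips in starved males. They are expected to include nerve cord serotonergic neurons, but contributions from brain, enteric or other peripheral cells have not been excluded."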